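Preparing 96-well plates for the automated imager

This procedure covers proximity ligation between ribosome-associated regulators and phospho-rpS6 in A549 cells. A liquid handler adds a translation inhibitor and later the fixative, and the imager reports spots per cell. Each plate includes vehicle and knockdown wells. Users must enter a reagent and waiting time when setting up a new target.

1. Program 100 µg/ml cycloheximide for 15 minutes at 37 °C, then immediate fixation. Emetine or hour-long cycloheximide at 200 µg/ml can reduce spots, because arresting ribosomes does not secure their regulators.
2. Blot matching cultures for phosphorylated and total eIF2α. Increased phosphorylation indicates initiation arrest, suggesting an altered cell state.
3. Calculate (treated − knockdown)/(vehicle − knockdown) for every new target, since these settings rest on one protein.
4. Approve values near one with baseline phosphorylation. Otherwise, shorten, dilute or remove the drug step, as fixative alone can suffice.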